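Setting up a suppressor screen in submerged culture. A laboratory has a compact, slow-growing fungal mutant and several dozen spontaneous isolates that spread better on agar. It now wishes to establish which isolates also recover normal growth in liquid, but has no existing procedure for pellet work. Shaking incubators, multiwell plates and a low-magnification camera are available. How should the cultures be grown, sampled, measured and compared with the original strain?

I would screen everything in multiwell plates, then confirm the best isolates in flasks, because pellet form depends strongly on the vessel. First purify each isolate through a single spore and freeze a stock. Include both the original mutant and its wild-type parent in every run, since recovery means moving from one towards the other.

Begin with a pilot on those two strains to find conditions that separate them clearly. Try 12-well plates with 1.5 mL of the liquid version of the agar medium, at 150 to 200 rpm and the usual growth temperature. Test 10,000, 100,000 and one million fresh, filtered spores per mL, as inoculum density strongly affects pellet size. If some isolates sporulate poorly, use standardised mycelial fragments for all. Use breathable seals and humidity to limit evaporation. If wells give single clumps or heavy wall growth, switch to 20 mL in 100 mL flasks.

Run the screen on three separate days with randomised positions. Sample at about 24 and 48 hours, later if the pilot requires it, using a separate plate each time. Transfer each whole culture to a shallow dish with a wide-bore pipette, separate the pellets and photograph them with fixed backlighting and a scale. In Fiji, measure diameter, aspect ratio and solidity, aiming for 30 to 50 pellets per culture, and record dispersed growth separately as a share of total fungal area.

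Treat each culture's median as one replicate. For each trait that separates the controls, express recovery as the percentage of the gap closed between mutant and wild type in that run. Rank on diameter, aspect ratio and dispersed share, adding solidity only if the images show that it tracks recovery. Normal hyphae returning in patches can lower solidity as pellets become rounder, so a combined shape score may miss partial suppressors.

Retest the best five to ten in triplicate, with 50 mL in 250 mL flasks, and measure dry weight at several times during growth. Call an isolate recovered only when both growth and form approach wild type. Keep those that recover only on agar, as they may represent a different class of suppressor.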